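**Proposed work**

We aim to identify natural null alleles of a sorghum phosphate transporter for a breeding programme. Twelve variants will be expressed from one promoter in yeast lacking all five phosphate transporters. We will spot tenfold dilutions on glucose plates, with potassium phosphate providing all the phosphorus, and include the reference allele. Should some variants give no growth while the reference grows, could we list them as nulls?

**Colleague's comments**

Not on that evidence alone, I think, once we consider that the score depends on a further achievement beyond the function in question. Assays built this way undercount activity, even with a good positive control. Kidney cells in chips, for example, can die without releasing extra injury marker, possibly because the marker must also be actively shed.

Your further achievement is making a colony, for which the variant probably has to furnish the cell's full phosphorus ration. Partly functional alleles could thus be sent to the breeders as nulls.

Please add a series containing 1 mM glycerol-3-phosphate. It sustains this strain, so a variant that fails on phosphate alone may still outgrow an empty-vector control. Use it for precultures too, followed by washing and four hours without phosphorus. Pour 0, 0.1, 1 and 10 mM phosphate with and without it, reading supplemented plates at around three days and the rest up to six. A phosphate-dependent advantage over empty vector suggests residual function. List as candidate nulls only the variants that show none in either series.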